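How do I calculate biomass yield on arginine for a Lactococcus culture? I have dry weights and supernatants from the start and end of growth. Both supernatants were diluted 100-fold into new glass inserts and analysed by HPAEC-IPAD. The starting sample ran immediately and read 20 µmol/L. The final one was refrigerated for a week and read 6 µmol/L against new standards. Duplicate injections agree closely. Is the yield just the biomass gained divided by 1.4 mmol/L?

The formula is right, but your denominator may be too small. Arginine elutes very early, together with a peak that appears when even pure water sits in unwashed glass. Expect around half a µmol/L of false arginine at first and 2 to 3 after a week in the cold. Your final sample probably gained more than your starting sample did, so consumption looks lower and yield looks higher. Duplicate injections share the same error.

Those sizes rest on limited evidence, so check your own inserts. Fill several with pure water, inject some at once and the others after a refrigerated week, and express each peak as arginine, b. The percentage bias is about 100 × b/C, where C is the true concentration in the insert. Staying below 5% requires C above 20b.

If your final reading were 2 µmol/L too high, consumption would really be 1.6 mmol/L, and your yield would be overstated by about 14%. Dilute retained supernatants again into polypropylene, use it for standards and blanks too, and calculate the yield from those readings.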